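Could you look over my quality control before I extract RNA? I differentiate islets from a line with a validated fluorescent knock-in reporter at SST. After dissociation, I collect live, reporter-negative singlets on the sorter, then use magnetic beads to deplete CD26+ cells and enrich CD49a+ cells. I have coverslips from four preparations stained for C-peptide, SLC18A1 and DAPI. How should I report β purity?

A hasty report would label your unstained cells as δ cells, which is unlikely to be right. That concern arises when δ cells enter the magnetic steps, because they can be retained with β cells in the CD49a+ fraction. An SLC18A1 panel leaves them unidentified, so somatostatin would then be the better partner for C-peptide. You collected only SST-reporter-negative cells, however, so the δ cells were gone before the beads were added. Go ahead with the coverslips you have.

1. Score several hundred well-separated DAPI+ cells from each preparation.
2. Divide the C-peptide-only count by the total to estimate β purity. Do the same with the SLC18A1-only count for enterochromaffin carryover.
3. Give each fraction p, from n cells, a 95% counting margin of 1.96 × √(p(1−p)/n).
4. If many cells carry neither marker, stain a spare aliquot for glucagon.

Reports of δ carryover are mixed. If you ever drop the reporter gate, check for it with a C-peptide and somatostatin stain.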